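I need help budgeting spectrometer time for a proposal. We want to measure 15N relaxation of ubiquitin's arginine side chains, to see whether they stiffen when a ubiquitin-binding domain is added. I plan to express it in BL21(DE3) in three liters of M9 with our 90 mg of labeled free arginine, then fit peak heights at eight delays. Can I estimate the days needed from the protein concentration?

You need the labeled fraction too, and your growth plan will make it small. Three liters puts you at 30 mg/L. In this expression system, ubiquitin takes up little label until the dose passes about 40 mg/L, whereas most of its arginine is labeled at 80–120 mg/L. At a given protein concentration, halving that fraction roughly quadruples the time needed for equal signal-to-noise. Your longest delays would be the first to disappear into noise.

Fix the sample first. Labs don't all see the same response, so test small cultures at 0, 40, 80 and 120 mg/L with your production timing. Obtain the labeled fraction, f, from mass spectra of arginine-containing peptides, compared with the zero-dose control.

Then try about 850 mL at 100 mg/L, adjusting the dose if the test calls for it. You will recover less protein, and labeling will still be incomplete.

Finally, multiply protein concentration by f to get the labeled concentration, and record a short spectrum of the complex at your longest delay. Base the time request on that spectrum from the smaller, well-labeled preparation.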